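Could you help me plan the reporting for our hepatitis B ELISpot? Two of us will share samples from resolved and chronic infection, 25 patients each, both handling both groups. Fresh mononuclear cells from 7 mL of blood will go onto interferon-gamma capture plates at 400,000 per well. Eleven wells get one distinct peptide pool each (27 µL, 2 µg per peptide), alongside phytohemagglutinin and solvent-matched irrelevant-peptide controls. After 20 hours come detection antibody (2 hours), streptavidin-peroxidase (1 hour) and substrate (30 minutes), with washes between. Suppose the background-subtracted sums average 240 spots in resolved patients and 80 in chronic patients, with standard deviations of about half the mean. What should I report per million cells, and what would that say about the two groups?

Thirteen wells need 5.2 million cells, and 7 mL of blood usually yields roughly 7 to 14 million, so the layout is feasible. Each pool is tested on 400,000 cells, making the conversion factor 2.5. Because the pools are distinct, their responses add, and the same factor applies to the sum. Subtract the irrelevant-peptide background from each well before summing. Since you both handle both groups, operator differences should mainly add scatter.

With 25 patients per group, the standard errors after conversion are about 60 and 20, giving about 63 for the difference. Plot the individual patients and compare the groups with Welch's test, which allows for the unequal spreads.

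Report summed responses of 600 ± 300 versus 200 ± 100 spot-forming cells per million mononuclear cells (mean ± SD), a difference of 400 with a 95% confidence interval of roughly 270 to 530 (p < 0.001). Resolved patients have, on average, three times the frequency of circulating cells secreting interferon-gamma in response to these hepatitis B peptides.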